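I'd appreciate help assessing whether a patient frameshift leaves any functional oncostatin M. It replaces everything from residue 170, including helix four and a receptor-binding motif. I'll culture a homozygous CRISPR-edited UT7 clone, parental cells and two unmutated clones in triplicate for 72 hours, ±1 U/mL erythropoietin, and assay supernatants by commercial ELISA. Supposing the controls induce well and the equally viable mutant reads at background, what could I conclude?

The key detail is that the frameshift removes helix four and its receptor-binding motif. It could also remove an epitope your ELISA needs, so might the cells secrete active OSM that you cannot see? For that to happen, the altered protein would have to signal without part of its four-helix core and without the site that engages OSMR or LIFR. That is very unlikely. Any product that escaped both degradation and your antibodies should still be inactive, so a missed epitope would not change the functional answer.

Good induction in the parental cells and both unmutated clones would show that the stimulation and assay work and that cloning alone does not abolish secretion. Equal viability would exclude cell loss as the explanation.

You could therefore conclude that the homozygous mutant secretes no detectable OSM in response to erythropoietin and, taken together with the missing structure, that the frameshift is almost certainly a loss-of-function allele. Report the level as below the kit's detection limit, with no functional OSM expected from this allele.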